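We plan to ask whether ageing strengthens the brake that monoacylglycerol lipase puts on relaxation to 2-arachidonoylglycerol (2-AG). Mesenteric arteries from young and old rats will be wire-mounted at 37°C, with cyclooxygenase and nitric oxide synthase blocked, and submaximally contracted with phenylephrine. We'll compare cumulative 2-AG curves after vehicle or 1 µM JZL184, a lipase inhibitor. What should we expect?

Your comparison credits one enzyme with everything its blocker changes. If a blocker also reaches the readout by another route, the two effects get counted as one. Microbiologists meet this when they destroy honey's peroxide with catalase, which also weakens a second antibacterial ingredient and so can exaggerate the peroxide's share.

Your readout is falling tension, and JZL184 above 300 nM is reported to relax these arteries unaided. The reason is unknown and the effect poorly quantified. You may therefore see inflated potentiation, or have too little contraction left to measure. If old vessels lose more tone, you could wrongly blame their lipase.

That relaxation caps the concentration you can use. Drop to 300 nM JZL184, or use 30 nM of the broader inhibitor MAFP, for 40 minutes before 2-AG. Both bind covalently, so inhibition builds with time, and these doses suffice to enhance the response. First compare inhibitor alone with vehicle in contracted segments of each age, for as long as a full curve takes, and go lower if tone falls.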